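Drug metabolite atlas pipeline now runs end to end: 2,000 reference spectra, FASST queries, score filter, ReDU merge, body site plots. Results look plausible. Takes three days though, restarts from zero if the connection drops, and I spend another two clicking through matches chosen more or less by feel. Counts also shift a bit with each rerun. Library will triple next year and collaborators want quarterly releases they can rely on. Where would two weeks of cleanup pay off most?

Put four days into rescoring before the ReDU merge. FASST scores simplified spectra, which can inflate counts far beyond what clicking can fix. Fetch and cache each hit's raw spectrum by its universal spectrum identifier, setting aside any you can't retrieve, and recompute the cosine with all peaks. Start by requiring cosine above 0.7 and at least three matched ions. Losses may vary, so track them per query.

Put three days into resumable, reproducible runs. Save each FASST response as it arrives, keyed by spectrum, settings and index version or date. Retry with backoff and record failures separately from zero hits, since silent failures could explain the shifting counts. Index and ReDU updates could too, so freeze the responses and metadata for each release.

Spend two days replacing review by feel. Label about 200 matches, sampled across raw cosines and matched peak counts, and adjust thresholds from those. Then inspect only borderline or surprising matches, carrying decisions forward.

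Use the last day for a regression test of about 50 spectra and an automatic report of changes between releases. Leave speed until later, since even a few unattended weeks fits a quarterly schedule.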